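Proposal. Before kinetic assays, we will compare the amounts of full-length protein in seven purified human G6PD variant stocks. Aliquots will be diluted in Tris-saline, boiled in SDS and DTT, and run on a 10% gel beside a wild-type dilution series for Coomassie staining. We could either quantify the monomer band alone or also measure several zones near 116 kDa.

Review. Comparing variants by band strength calls for care when persistence is taken as performance, much as a designed protein's heat stability can conceal poor binding. With unboiled G6PD lacking SDS and reductant, wild type gives about 70% monomer, while variants with impaired structural NADP+ binding can persist as slow dimer. There, each band's share matters, and excess slow dimer suggests a defect, though mixed reports mean that users should check it against activity.

That behaviour depends on folded protein reaching the gel. These samples will be boiled with detergent and reductant, which unfolds the subunits and separates them, so sound and faulty variants alike will run as monomer. Take the first option, and read each monomer band against the linear range of the dilution series.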